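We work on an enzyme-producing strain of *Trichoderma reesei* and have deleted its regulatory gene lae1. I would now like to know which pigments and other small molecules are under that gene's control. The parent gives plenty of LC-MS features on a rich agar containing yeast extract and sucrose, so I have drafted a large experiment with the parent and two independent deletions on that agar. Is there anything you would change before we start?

I would first run a small pilot with parent and mutant on contrasting media, because a productive medium can make a regulator unnecessary. In *Aspergillus niger*, several compounds that need the related regulator LaeA on Czapek yeast autolysate (CYA) agar are still made without it on yeast extract sucrose agar. Evidence for this beyond that species is thin, and the pilot will show whether it applies to yours.

Grow the parent and one deletion on your rich agar, on CYA and on a minimal medium that supports both. Match the inoculum, temperature, lighting, harvest time and extraction, and note growth and pH.

For each medium, count the compounds that the parent makes reliably, then count those that fall, rise or newly appear in the mutant. A compound that the mutant loses on leaner plates but retains on rich ones points to a bypass.

Run the large experiment wherever dependence shows most clearly with reasonable coverage, and require both deletions to agree. Describe unchanged compounds as not needing LAE1 under those particular conditions.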